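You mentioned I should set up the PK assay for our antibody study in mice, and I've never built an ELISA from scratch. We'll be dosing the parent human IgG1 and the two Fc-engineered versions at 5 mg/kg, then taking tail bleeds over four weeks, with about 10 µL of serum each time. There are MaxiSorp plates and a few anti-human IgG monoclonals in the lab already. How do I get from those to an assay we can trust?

I'd build one generic human IgG sandwich ELISA and read each antibody against a standard curve made from its own dosing stock. The main trap is that Fc mutations can weaken monoclonal binding, so test your antibodies against all three proteins first. Prefer a pair that binds outside the Fc, such as anti-CH1 with anti-kappa, if yours are kappa. Otherwise, buy goat anti-human IgG capture and HRP conjugate, both cross-adsorbed against mouse.

Start with this protocol, washing between steps with PBS containing 0.05% Tween 20:

- Coat with 100 µL of capture antibody at 2 µg/mL in PBS overnight at 4°C, then block for an hour with 1% BSA.
- Add duplicate samples and standards for two hours, using twofold standards from 100 to about 0.8 ng/mL.
- Add HRP detector for an hour, develop with TMB, stop with acid without washing, and read at 450 nm. Fit a four-parameter curve.

On the first plate, titrate capture against detector, aiming for a top signal near 2 and blanks below 0.1.

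Expect roughly 100 µg/mL just after intravenous dosing, so your volume is ample. Dilute 5 µL of serum 1:100 in BSA/Tween buffer and freeze aliquots. Try 1:2,000 and 1:10,000 for early bleeds, and 1:100 and 1:1,000 for late ones, matching the mouse serum content of the standards.

Before dosing, spike each antibody into blank serum at low, middle and high concentrations and assay on three days. Look for recovery within 20% and CVs below 20% (25% at the quantification limit), linear dilution, and clean blanks from about six mice. Run those QCs on every study plate, keeping each mouse's series together and mixing groups across plates.

Take predose bleeds and save spare serum. A sudden drop after days 7 to 14 often means anti-drug antibodies, which can otherwise be mistaken for an Fc effect.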